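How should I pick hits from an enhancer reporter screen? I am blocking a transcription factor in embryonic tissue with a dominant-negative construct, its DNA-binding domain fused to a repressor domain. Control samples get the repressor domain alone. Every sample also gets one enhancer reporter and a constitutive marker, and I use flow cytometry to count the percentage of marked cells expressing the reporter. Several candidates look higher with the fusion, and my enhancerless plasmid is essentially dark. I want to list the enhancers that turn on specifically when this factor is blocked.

**Best answer:** Most people would test fusion against control and keep every significant increase. That overcalls, because a repressor fusion can lift even unrelated enhancers about 2- to 4-fold. The repressor-only control does not remove this rise, and an enhancerless plasmid can stay dark throughout it.

Measure the background with an enhancer from an unrelated cell type in the same tissue, or preferably several. Use the same backbone, check for countable signal, and make sure your factor controls neither the enhancer nor its cell type.

Run references and candidates under both effectors, with about four biological replicates in each of two independent experiments. Then calculate:

F = mean percent positive with fusion / mean percent positive with repressor alone

S = F(candidate) / F(reference)

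List a candidate only if it rises significantly and S clearly exceeds 1 both times. Report anything resembling the reference as indistinguishable from background, however small its p-value.

The 2- to 4-fold range rests on thin evidence, so let your own reference set the bar.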